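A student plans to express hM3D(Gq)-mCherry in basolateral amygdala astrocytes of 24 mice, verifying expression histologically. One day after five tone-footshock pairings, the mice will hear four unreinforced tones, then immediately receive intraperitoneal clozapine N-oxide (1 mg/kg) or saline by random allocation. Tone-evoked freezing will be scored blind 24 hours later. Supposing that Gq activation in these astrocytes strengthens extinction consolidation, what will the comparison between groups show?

I first ask what separates the groups besides astrocyte activation. Surgery, viral expression, handling and injection are shared, so their effects should cancel. Drug exposure does not, because only one group receives CNO, some of which becomes clozapine. Could that alter freezing through native receptors?

Sedation or acute anxiolysis would matter if the drug were present during the tones, but it is given afterwards and should be essentially cleared by the test. It would therefore have to change consolidation itself, by enough to rival the designer receptor's effect. At 1 mg/kg, the resulting clozapine exposure is low, and I think that is unlikely. An mCherry-only group given CNO would establish specificity, but its absence doesn't change my prediction.

I also wonder whether four tones give enough extinction to consolidate. Very brief retrieval can favour reconsolidation of fear, and five pairings produce a solid memory. For the prediction to fail, those tones would have to produce almost no extinction learning. That is the larger uncertainty, especially with short tones, but repeated omission of the shock can start extinction, and weak training usefully leaves room for improvement. Freezing across the four tones, and the saline group's change by the next day, will help show how much occurred.

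On the stated supposition, I expect the CNO mice to freeze less than the saline mice at 24 hours, with controls still freezing substantially. The groups should look alike before injection, and the difference should be clearest on the first test tones, before further extinction accumulates.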